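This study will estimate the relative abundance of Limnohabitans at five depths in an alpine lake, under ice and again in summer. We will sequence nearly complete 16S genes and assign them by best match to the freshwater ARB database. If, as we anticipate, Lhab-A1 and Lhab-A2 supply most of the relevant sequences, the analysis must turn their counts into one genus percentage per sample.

The detail that matters is the expected Lhab-A2. In one version of the database, this tribe joins LimD, part of Limnohabitans, with GKS16, which is related to Polaromonas. An identical reference match leaves the genus open, and summing the tribe would inflate our estimate by whatever GKS16 is present. The lineages can coexist in mountain lakes, so we will not assign them by habitat.

Our baseline will count Lhab-A1 and Lhab-A3 as Limnohabitans. Lhab-A2 and the unresolved Lhab-A4 will appear as Comamonadaceae with tribe labels.

Because the genus is our endpoint, we will use placement as a workable way to sort Lhab-A2. Our sequences, the tribe's references, and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter will be realigned together in MAFFT. One bootstrapped tree will serve as the check, with FukuN55 and PIB-25 marking LimD, and clones GKS16 and JEG.e1 marking GKS16. Poorly supported sequences will remain undecided. Each sample's percentage will comprise the baseline plus sequences supported as LimD.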